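An enzymologist naturally assumes that twice-purified complex I accounts for all the NADH its preparation oxidises. From Yarrowia yeast, however, a second enzyme can survive purification and use the same substrate, lending activity to dead mutants.

A virologist may equally assume that shell protein pelleted from culture fluid represents particles. Assembly-defective mutants can give plenty, probably shed on membrane debris. Both readings include something besides their namesake.

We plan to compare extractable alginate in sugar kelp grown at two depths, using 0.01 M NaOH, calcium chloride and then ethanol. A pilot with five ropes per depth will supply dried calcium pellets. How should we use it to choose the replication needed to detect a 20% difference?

The mean and scatter of a mixed total belong to the mixture. Here non-alginate solids stand where the extra enzyme and debris stood, raising the mean and possibly dominating the variance. A study sized on weights could miss a real alginate difference.

Mild-alkali pellets can contain more fucose than mannuronic acid, and may overstate alginate severalfold, possibly tenfold. Size the study on sugars:

1. Keep both precipitates from every rope, since calcium can miss alginate.
2. Weigh and hydrolyse them, then measure fucose, mannuronic acid and guluronic acid.
3. Calculate alginate as 0.907 times the two acids' combined mass, corrected for recovery of a known alginate.
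4. Base the power calculation on between-rope variation in that amount per gram of dry kelp.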